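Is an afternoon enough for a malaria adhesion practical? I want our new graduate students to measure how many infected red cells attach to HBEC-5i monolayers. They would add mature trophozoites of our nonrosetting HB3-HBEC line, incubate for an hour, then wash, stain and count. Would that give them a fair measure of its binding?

A rushed negative can misclassify a rosetting line such as IT/R29, which barely binds in an hour but adheres after a night's coculture from rings and a gravity wash. Experience with that differs among labs, so users of rosetting lines should try both starts themselves.

Your HB3-HBEC doesn't form rosettes, though, and starting it from rings brings no clear improvement. Have the students incubate trophozoites for an hour, wash gently and count against a nonbinding control. Go ahead with the afternoon practical.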